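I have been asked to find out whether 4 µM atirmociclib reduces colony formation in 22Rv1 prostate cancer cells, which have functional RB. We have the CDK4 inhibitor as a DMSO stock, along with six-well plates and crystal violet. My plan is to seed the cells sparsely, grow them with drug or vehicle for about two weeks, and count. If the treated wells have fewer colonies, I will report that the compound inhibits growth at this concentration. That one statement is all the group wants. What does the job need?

I should run the two conditions as planned and read fewer colonies as growth inhibition.

The concentration does give me a moment's pause. After a day with atirmociclib, RB-proficient prostate cancer cells have less E2F-regulated protein at lower doses, yet several of those proteins partly return at 4 µM. That dose also reduces colony formation in a line lacking RB. I would have to deal with both facts if I were treating 4 µM as the point of deepest marker suppression, or attributing its effects to CDK4.

But I have only been asked whether colonies form less well, and I will be counting the colonies themselves. The count holds whatever cyclin B1 is doing and whichever kinase is responsible. Extra doses, blots and an RB-deficient line would not change the answer.

So the work is the ordinary assay:

1. Make a single-cell suspension and seed equal numbers, about 1,000 per well, so that colonies stay separate.
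2. Let the cells attach overnight. Give three wells 4 µM atirmociclib and three wells the same final concentration of DMSO.
3. Replace the medium, with fresh drug or vehicle, every three or four days.
4. Stop all wells together, when the vehicle colonies are easy to see but have not merged.
5. Rinse gently, fix with methanol, stain with 0.5% crystal violet, wash and dry.
6. Code the plates and count colonies of at least 50 cells.
7. Divide the mean treated count by the mean vehicle count. Repeat on three separate occasions, and report the ratio with its confidence interval.

If that ratio is clearly below one, I will write that 4 µM atirmociclib inhibits colony growth in 22Rv1 cells. I will seed the first plate on Monday with just those two conditions.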